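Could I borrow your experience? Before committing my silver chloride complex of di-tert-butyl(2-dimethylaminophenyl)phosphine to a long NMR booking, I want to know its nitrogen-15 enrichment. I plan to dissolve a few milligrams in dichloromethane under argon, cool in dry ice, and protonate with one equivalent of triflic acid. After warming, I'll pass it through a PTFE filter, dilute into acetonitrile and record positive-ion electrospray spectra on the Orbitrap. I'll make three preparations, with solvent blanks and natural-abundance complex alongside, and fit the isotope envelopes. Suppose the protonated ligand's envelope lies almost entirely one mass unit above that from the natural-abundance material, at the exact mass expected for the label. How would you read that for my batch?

The first thing to ask is whether anything other than nitrogen-15 could move the envelope. Your protonated ligand, C16H29NP+, should appear near m/z 266.203, and its labelled form near 267.200. Sixteen carbons give a natural carbon-13 satellite of roughly 17% of the main peak, far too little to shift the whole pattern. That satellite also lies about 6 millidaltons above the nitrogen-15 peak, and a deuterated ion would lie about 9 above. These gaps are roughly 24 and 35 ppm, against a usual Orbitrap mass error of a few ppm, so your exact mass identifies the label well.

Incomplete protonation or loss on the filter might seem more troubling, since one equivalent for a few milligrams is only about half a microlitre of neat acid. However, labelled and unlabelled ligand should be released, filtered and ionized almost identically, so poor recovery costs signal without appreciably changing their ratio. The aryl-bound nitrogen will not exchange with acetonitrile under these conditions. Phosphine oxidation adds sixteen mass units, and silver-containing ions lie over a hundred higher, so neither overlaps your envelope.

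The instrument can underreport a very weak peak beside a strong one, which could flatter the enrichment slightly. That matters for distinguishing 98% from 99.5%, but is unlikely to hide a substantial unlabelled fraction, and your natural-abundance sample shows whether minor peaks are being recovered sensibly. Carryover from that sample would lower the apparent enrichment, and the blanks should reveal it.

I would read the result as showing that the ligand in your batch is highly enriched in nitrogen-15, at about the fitted value, with some caution over the last percentage point or so. I am confident of that reading, and the risk of wasting the NMR booking through poor labelling looks low. Go ahead as planned.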